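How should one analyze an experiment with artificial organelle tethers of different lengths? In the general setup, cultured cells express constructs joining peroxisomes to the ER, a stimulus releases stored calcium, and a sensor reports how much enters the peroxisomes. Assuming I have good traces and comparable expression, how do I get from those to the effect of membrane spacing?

Each trace is the end of a chain of events. The construct is made, some of it reaches peroxisomes, it adds bridges to those already formed by native ACBD5, and the peroxisomes sample calcium wherever they happen to sit. Changing the linker can alter both delivery and location, so comparable expression leaves spacing entangled with other causes. Existing contacts can also let two constructs raise uptake even though they differ in their ability to replace those contacts.

Test every construct, plus one that cannot bridge, in control and ACBD5-depleted cells, and verify the depletion. Measure tether signal on peroxisomes and their distance from the nucleus, then compare within overlapping ranges. Record baseline, peak and rise for peroxisomal and cytosolic sensors. Using independent transfections as replicates, test directly whether depletion changes the difference between constructs.

Credit spacing only when electron microscopy shows different gaps and targeting, position, contact extent and cytosolic responses are similar. The supporting evidence is slim and the matching has not been validated, so estimate effects in your own pilot.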